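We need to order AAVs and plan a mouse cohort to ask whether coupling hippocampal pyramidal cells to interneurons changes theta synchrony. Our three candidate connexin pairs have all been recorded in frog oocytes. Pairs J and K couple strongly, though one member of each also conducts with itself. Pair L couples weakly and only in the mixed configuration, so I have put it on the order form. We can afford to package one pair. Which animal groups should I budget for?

Hold the order, because J and K are still candidates. Self-coupling in an oocyte can be undetectable in mammalian cells, so your filter may have left you with a weak pair unnecessarily. Let mammalian results choose what you package.

1. Fuse each variant to green and far-red fluorescent proteins in separate constructs. Transfect separate HEK293FT populations, then coculture opposite colours. Match every variant with itself, its partner, Cx36 and Cx43.

2. Measure docking by flow cytometry, excluding doublets. Cells take up their neighbour's label when they internalize junctions, so score 100 × dual-labelled cells / transfected cells. Run about six replicates alongside known incompatible pairs. Expect roughly 1–3% without docking and 12–25% with it.

3. Image membrane localization, since a protein trapped inside the cell also scores negative.

4. Dual patch about ten pairs per condition in Cx43/Cx45 double knockout cells, where native coupling will not obscure the result. Hold at −45 mV and step one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

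5. Package a pair that couples well while its unwanted pairings remain at background, whatever it did in oocytes. Check that the uncertainty excludes leakage large enough to affect synchrony. Redesign if every candidate shows unwanted coupling here.

6. Budget for four groups: untreated, the intended pair, the first variant in both cell types, and the second in both. Only the intended pair should alter physiology or behaviour. Connected C. elegans neurons, which lack connexins, offer an optional check beforehand.

Evidence for this host difference is thin, so J and K may still fail. Theta and behaviour can also miss weak self-coupling. If that would confound your conclusion, record directly from neighbouring neurons carrying the same variant. Coassembly with native Cx36 remains untested by these docking assays.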